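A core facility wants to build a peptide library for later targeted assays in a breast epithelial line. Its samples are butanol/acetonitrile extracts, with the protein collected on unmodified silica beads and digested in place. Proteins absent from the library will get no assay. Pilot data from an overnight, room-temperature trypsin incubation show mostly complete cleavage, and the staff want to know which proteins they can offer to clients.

A catalog drawn from this pilot would probably exclude measurable proteins. To see why, follow a protein into the data. It starts in an aggregate, must release peptides into the liquid, and only then can be identified.

Let F be the number of identified peptides that are fully cleaved and M the number with missed sites. The cleavage score is F/(F + M). A protein that stays on the beads adds to neither term. Halving both terms leaves the score unchanged, so it cannot measure recovery and may favor the poorer digest.

The criterion must therefore be proteins and peptides identified from equal input, supported by coverage and reproducibility. On that basis, choose heat-stable rapid trypsin at 1:10 enzyme:protein in rapid digestion buffer, shaken at 60 °C for 40 minutes. Expect about five proteins for every four found overnight. Better access to the aggregates is only a plausible explanation, and the gain may vary, so confirm it with about four replicates of each digest before building the library.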